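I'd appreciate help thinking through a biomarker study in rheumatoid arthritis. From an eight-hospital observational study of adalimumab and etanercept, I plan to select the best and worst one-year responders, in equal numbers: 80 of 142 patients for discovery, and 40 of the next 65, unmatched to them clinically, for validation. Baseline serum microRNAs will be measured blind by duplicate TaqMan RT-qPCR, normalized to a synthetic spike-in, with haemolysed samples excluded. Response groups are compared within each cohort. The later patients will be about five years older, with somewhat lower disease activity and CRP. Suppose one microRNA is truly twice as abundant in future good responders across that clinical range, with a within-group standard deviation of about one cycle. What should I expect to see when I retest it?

I start with what the assay sees: a twofold difference in template is about one PCR cycle, assuming good efficiency. With a within-group standard deviation of one cycle, that is a standardized difference of about one. If the microRNA were unrelated to response, the groups' normalized Ct values would centre on the same number.

Could something else supply or hide that cycle? The spike-in corrects for extraction and reverse transcription, but not for microRNA released by blood cells during collection. Excluding haemolysed samples removes a major source, although platelet release and hospital handling could still vary. To erase the effect, these would have to differ between response groups by about twofold in the opposite direction. That seems unlikely for baseline samples collected before anyone knew the outcome, and ordinary handling noise is already part of the stated spread.

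I also wonder about the older, less inflamed validation patients. Age or CRP could shift the microRNA's overall level, but a shift shared by good and poor responders cancels when I compare them within that cohort. The cohort difference would matter if it changed the association itself, and the premise is that the twofold difference holds across this clinical range. It could move an absolute cutoff, but it should not spoil replication.

That leaves sampling precision. With 20 patients per group, the standard error is the square root of 2/20, or about 0.32 cycles. This gives roughly 87% power at a two-sided 0.05 threshold, compared with about 99% in discovery.

I would expect the microRNA to validate, appearing about one cycle earlier in good responders. An estimate near twofold would have a 95% confidence interval of roughly 1.3- to 3.1-fold. Individual values will overlap considerably, and there is roughly a one-in-eight chance of missing significance, or more if several candidates require correction.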